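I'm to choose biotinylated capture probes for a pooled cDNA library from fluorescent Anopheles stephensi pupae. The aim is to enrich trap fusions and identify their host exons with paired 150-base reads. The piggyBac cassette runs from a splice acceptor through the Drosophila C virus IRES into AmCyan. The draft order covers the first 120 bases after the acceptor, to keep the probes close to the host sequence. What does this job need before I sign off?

A probe can only catch sequence that survives splicing. With this trap I should expect host exons to join a cryptic acceptor 15 nucleotides ahead of the start codon, whereas the designed one is about 200 ahead. All 120 bases in the draft fall in the discarded interval. Those fusions would wash away, and glowing pupae are no assurance that the IRES is still there.

Some messages may keep the IRES, but both kinds contain AmCyan, so I want probes at the beginning of its coding sequence.

There is little data behind that expectation, and one fluorescent line is cheap to examine. I'll do reporter-primed RACE, with a control omitting reverse transcriptase, and sequence even the smallest products. If the designed junction turns up, I'll add the draft probes to help recover fragments spanning it.

The analysis must leave the junction open too. I'll read upstream from AmCyan until the cassette match ends, map the host portion, and search separately for the designed join. I'm redrafting the order around the start of AmCyan.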